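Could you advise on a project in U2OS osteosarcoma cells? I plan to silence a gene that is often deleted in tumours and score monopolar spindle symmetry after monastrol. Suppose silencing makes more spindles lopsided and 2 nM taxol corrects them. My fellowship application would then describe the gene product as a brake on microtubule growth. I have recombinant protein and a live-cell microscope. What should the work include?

Include separate evidence for the word "brake". In HeLa cells, knocking down DRG1 gives the same taxol-correctable lopsidedness, although DRG1 promotes assembly.

Why would it? Perhaps losing a regulator of either kind upsets symmetry, or perhaps depletion frees tubulin and indirectly speeds growth. These are only possibilities, and your decision is the same under both, since neither lets the phenotype reveal the protein's role.

Labs differ in their results, and the HeLa pattern may not carry over to U2OS, so track EB3 comets in your silenced and control mitotic cells side by side. You can claim faster plus-end growth only if the silenced cells have faster comets.

For the role itself, test your recombinant protein on tubulin. Look for promotion where controls stay unassembled, and for inhibition with enough tubulin that controls polymerise. Compare cold-resistant polymer with and without protein, then follow spindle regrowth in chilled cells from time zero. Write "involved in spindle microtubule dynamics" in the application, and add a direction once the biochemical and cellular answers match.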